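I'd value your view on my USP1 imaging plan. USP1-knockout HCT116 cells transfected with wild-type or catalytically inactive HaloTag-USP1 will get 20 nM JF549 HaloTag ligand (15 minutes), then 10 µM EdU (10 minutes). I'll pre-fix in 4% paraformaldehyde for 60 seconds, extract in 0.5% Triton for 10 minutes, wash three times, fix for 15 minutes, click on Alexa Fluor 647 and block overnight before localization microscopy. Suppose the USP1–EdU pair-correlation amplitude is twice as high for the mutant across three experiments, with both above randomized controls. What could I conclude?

The amplitude measures how much more often USP1 localizations occur near newly made DNA than their overall densities would predict. Because you fix briefly and then extract, it describes mainly the chromatin-associated pool that resists Triton.

One concern is that unbound JF549 ligand could be counted as USP1. At 20 nM, followed by the EdU incubation, detergent extraction, repeated washes and an overnight block, very little free dye should remain, whereas ligand on HaloTag is covalently attached. To create your result, residual dye would have to favour EdU sites specifically in mutant cells, or make up roughly half the wild-type localizations while sparing the mutant. Neither is likely with identical handling. Labelled, untransfected knockout cells would show the actual background.

Transfection levels and replication activity could also differ. Density normalization removes the simple effect of having more molecules, although heavy overexpression can dilute the specifically bound fraction, and a changed EdU pattern can shift the amplitude. A reproducible twofold difference would require a substantial systematic imbalance, which nothing here suggests. Comparing cells with similar Halo and EdU signals within your images would address it.

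You could conclude that both proteins associate with sites of recent DNA synthesis, and that extraction-resistant inactive USP1 is about twice as enriched there by this measure. That supports the idea that catalytic activity promotes USP1's turnover at replication sites. It fits prolonged binding to substrates such as ubiquitinated PCNA, which also accumulates without active USP1, or the loss of USP1 autocleavage. Fixed images cannot distinguish slower release from greater recruitment, and twice the amplitude does not mean twice as many molecules per fork. To establish trapping and its cause, you would follow up with live single-molecule tracking and a catalytically active mutant that cannot cleave itself.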